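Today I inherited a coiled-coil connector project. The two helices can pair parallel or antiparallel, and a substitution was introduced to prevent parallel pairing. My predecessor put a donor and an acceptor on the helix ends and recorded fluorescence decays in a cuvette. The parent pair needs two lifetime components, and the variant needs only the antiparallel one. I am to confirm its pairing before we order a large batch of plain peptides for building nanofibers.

Lifetime amplitudes report the populations of dye-bearing molecules, and the dyes help set those populations. An end label has different neighbors in parallel and antiparallel pairs, so it can destabilize just one. Two components in the parent tell me only that both arrangements survive labeling. Add a modest substitution, and the parallel component could drop out of the fit while remaining dominant in plain peptides. More photons would not undo that shift.

The decisive samples are therefore the variant with dyes and the variant without, read by the same independent technique. I could pull on site-specifically tethered pairs, arranged so that one orientation unzips and the other shears. I would put a marker domain on each partner, keep traces showing both unfolding, and check that the assigned fractions hold across pulling speeds.

From each parallel fraction f, I will calculate f/(1−f), then divide the labeled value by the unlabeled one to size the dye effect. Comparing plain variant with plain parent likewise sizes the substitution's effect. The order waits for the plain variant's fraction.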